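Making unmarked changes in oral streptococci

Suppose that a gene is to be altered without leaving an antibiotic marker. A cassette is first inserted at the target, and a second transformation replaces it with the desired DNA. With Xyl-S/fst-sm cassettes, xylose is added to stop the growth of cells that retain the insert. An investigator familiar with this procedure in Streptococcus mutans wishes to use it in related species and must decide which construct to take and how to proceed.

Performance in the original host is a poor guide. Cassettes carrying XylR(A7T) and XylR(A7S) both select strongly in S. mutans. At spxB in S. gordonii DL1, however, the first reduces colony counts about a thousandfold and the second hardly at all. The differing repressor residue may be responsible, although a second mutation has not been excluded.

For S. mutans, S. gordonii and S. sanguinis, choose the A7T cassette, IFDC4, with 1% (wt/vol) xylose, and sequence the entire cassette after transfer. For other species, compare several variants in the target strain.

Any new strain or locus requires a test, since even A7T fails at galK in S. sanguinis SK36. Insert the cassette at the intended site and plate dilutions of several independent clones with and without xylose, alongside the parent and a known working strain. Accept a clone that grows normally uninduced and falls roughly a thousandfold or more when induced. If none does, rebuild independently before changing the variant or selection method. With a proven combination, such as A7T at spxB in DL1, proceed directly.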